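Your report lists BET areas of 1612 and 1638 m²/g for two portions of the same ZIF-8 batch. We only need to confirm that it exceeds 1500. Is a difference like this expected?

Yes, that is normal. The two values differ by 26 m²/g, or about 1.6%, and a few percent is typical for separate portions of the same powder. Both are in the usual range for well-activated ZIF-8, and even the lower one is about 7% above 1500, so the batch meets your requirement and there is no need for a repeat.

Small differences mostly come from weighing the degassed sample, where an error of 1 mg in 60 mg would account for the whole gap. Slight variations in degassing and in the pressure range used for the fit also contribute.

For your records, you can quote about 1625 m²/g as the mean of two portions, with both individual values alongside. If you compare later batches against this one, keep the degassing conditions and fitting range the same, because ZIF-8 has a low-pressure step in its nitrogen isotherm that makes the result sensitive to the points chosen.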